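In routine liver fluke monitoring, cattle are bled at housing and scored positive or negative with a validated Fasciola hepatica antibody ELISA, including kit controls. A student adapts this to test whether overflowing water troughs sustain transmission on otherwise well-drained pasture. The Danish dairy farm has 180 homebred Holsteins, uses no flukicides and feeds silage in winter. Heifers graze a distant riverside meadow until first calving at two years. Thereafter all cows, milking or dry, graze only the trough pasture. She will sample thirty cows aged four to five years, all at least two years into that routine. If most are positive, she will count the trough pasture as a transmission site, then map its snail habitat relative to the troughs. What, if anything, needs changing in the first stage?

For positive results to identify the trough pasture, the antibodies must reflect fluke infection, and that infection must have been acquired there.

The validated ELISA and kit controls support the first requirement, since occasional false positives could not make most of thirty cows positive. Maternal antibodies are long gone by this age. As for location, homebred stock excludes purchased infection, properly made silage is an unlikely source, and dry cows graze nowhere else.

The riverside meadow remains. Every cow grazed this plausible snail habitat, so the design depends on two to three years erasing that exposure. Antibodies generally decline over months once flukes are removed, but this farm uses no flukicides. Although cattle clear many flukes naturally, some can survive for two years or more, sustaining antibodies that then outlast them. Time since leaving the meadow is therefore not time since infection ended.

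Most cows could consequently test positive with no transmission on the trough pasture. Sampling more cows would not separate the explanations, and neither would faecal eggs or coproantigen, which surviving flukes also produce. Finding snail habitat afterwards would show only that transmission was possible.

The first stage therefore needs to demonstrate new infection. Replace the single survey of older cows with a group of homebred young stock that have never grazed the meadow, are past maternal antibody age and test negative before turnout. Graze them only on the trough pasture for a full season, then repeat the same ELISA about four to six weeks after housing, allowing late infections to register. Seroconversion in these animals would support counting the pasture as a transmission site and proceeding to map snail habitat around the troughs.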